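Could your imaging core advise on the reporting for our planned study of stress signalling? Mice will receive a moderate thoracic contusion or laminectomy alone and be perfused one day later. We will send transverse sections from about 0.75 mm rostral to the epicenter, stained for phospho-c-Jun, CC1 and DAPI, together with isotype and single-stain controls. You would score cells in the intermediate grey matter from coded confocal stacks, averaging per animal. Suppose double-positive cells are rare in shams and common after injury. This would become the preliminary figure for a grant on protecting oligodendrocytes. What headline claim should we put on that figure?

The tempting headline is that injury activates c-Jun in oligodendrocytes, so let me see what would support it. Coded stacks and per-animal averages deal with scorer bias and inflated sample size. Your staining controls address bleed-through and much of the nonspecific binding, and confocal sectioning should separate neighbouring cells. I would believe that both signals occupy the same cells.

But which cells? At 0.75 mm from a mouse contusion, you are at or near the lesion margin. Intermediate grey matter is full of interneurons, many with processes long enough to enter the damaged zone, and c-Jun phosphorylation within a day is a characteristic response of injured neurons. One day is too short to generate many new mature oligodendrocytes, and existing ones are being lost. If even a modest fraction of those neurons became CC1 positive, they could match or outnumber the stressed oligodendrocytes.

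That is plausible because CC1, although raised against APC, recognises Quaking 7, an RNA-binding protein. Its selectivity depends on expression levels in healthy tissue, and injury need not preserve those. Shams cannot validate specificity after injury, and an isotype control cannot reveal real antigen appearing in another cell type. I can't establish that this happens from your design, but I think there is a serious risk that many double-positive cells would be neurons, which would undercut the grant's premise.

Before submission, I'd stain spare sections for phospho-c-Jun and CC1 together with SOX10 and NeuN. Require SOX10 to call a cell oligodendroglial, since injured neurons can lose NeuN.

For the panel as planned, I would use the headline "Contusion increases phospho-c-Jun/CC1 double-positive cells in perilesional grey matter at one day." Name oligodendrocytes only if those cells prove to be SOX10 positive.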